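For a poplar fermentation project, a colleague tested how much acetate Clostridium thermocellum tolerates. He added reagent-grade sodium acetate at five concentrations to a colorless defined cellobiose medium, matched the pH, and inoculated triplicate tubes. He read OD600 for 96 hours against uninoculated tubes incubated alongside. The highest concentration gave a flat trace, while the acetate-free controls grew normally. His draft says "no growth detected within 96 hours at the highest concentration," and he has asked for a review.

Accept the conclusion as written. An uninoculated blank becomes misleading when cells change the medium's color. In poplar hydrolysate, for instance, both ordinary and tolerant C. thermocellum can remove enough color to offset modest growth or make OD600 negative. A no-growth claim there requires each culture's supernatant as its blank, or independent biomass evidence.

These tubes held pure acetate in colorless medium, which leaves nothing to fade. Subtracting the matched blank and judging the change from time zero against the spread of the triplicates is sound, and he has properly limited his claim to the period observed.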